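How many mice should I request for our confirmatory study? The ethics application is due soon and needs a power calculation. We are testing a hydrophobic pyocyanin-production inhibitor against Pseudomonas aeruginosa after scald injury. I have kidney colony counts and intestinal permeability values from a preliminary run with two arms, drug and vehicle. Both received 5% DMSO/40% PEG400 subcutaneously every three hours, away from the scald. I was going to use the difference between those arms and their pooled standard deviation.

Settle the formulation before calculating numbers, because it may have shrunk the difference you are about to use. PEG400 prevents P. aeruginosa growth at the strength you injected. With DMSO, it can also lessen organ burden, inflammation and gut permeability from a distant site. Having it in both arms does not return the disease it removed. Required numbers scale with the inverse square of the effect, so halving the difference roughly quadruples the mice.

Try the compound in 10–20% w/v aqueous sulfobutylether-β-cyclodextrin. Check that blank vehicle does not slow your strain, then compare it with equal-volume saline in infected mice on the full schedule. This matters because the warning rests on one animal model, and substitutes are unproven. Accept only a shift that is small against the expected benefit.

Then use about 16 × (SD ÷ difference)² mice per group for 80% power at a two-sided 5% level. Take the SD from the new pilot, using log counts, and choose the smallest worthwhile difference. Budget for saline and vehicle arms. If PEG proves unavoidable, minimize total exposure and power for the narrower window.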